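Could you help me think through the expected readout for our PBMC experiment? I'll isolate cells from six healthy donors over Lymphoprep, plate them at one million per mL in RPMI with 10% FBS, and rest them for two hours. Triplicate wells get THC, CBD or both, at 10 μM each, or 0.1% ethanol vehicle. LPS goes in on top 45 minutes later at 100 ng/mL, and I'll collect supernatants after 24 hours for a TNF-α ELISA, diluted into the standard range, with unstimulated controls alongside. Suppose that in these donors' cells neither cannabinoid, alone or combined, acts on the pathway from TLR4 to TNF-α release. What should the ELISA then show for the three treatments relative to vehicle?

The cell that matters most here is the monocyte, which supplies most of the TNF-α after LPS. It passes through the gradient and washes, then settles for two hours in serum-containing medium. Cannabinoid arrives and partitions among serum proteins, plastic and cell membranes. LPS follows 45 minutes later without a medium change, so no cells are lost to washing. TNF-α transcription begins within minutes, and most secretion occurs over roughly the next four to eight hours. The 24-hour supernatant largely records that early burst.

The main risk is that the monocyte is injured or killed before it finishes secreting, which would lower TNF-α without any specific action on the TLR4 pathway. Both cannabinoids can be cytotoxic at micromolar concentrations, particularly with little or no serum. In 10% FBS, however, these very lipophilic compounds are mostly bound to albumin and lipoproteins, leaving only a small fraction of the nominal 10 μM free. A clear fall in TNF-α would require a substantial share of monocytes, roughly a fifth or more, to be disabled within the first several hours. That is unlikely at this exposure. The combination has the smallest margin, at 20 μM total, but modest cell loss late in the incubation would not remove cytokine already released.

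The monocyte also experiences ethanol, which can dampen LPS responses. At 0.1%, or about 17 mM, the effect should be small, and it cancels when the treatments and vehicle contain the same final amount.

The cells should therefore be alive and responsive during the period that determines the result. Under the stated assumption, THC, CBD and the combination should each give about the same TNF-α as LPS-stimulated vehicle, near 100% within each donor, with unstimulated wells near baseline. Absolute concentrations may differ severalfold between donors, but no consistent treatment effect is expected.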